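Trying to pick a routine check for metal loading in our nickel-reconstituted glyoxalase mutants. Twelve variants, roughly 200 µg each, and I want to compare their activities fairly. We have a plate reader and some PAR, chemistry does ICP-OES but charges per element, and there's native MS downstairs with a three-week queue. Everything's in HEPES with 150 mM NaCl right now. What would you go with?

I'd use PAR routinely, and check it once by ICP-OES on wild type and two or three variants. Ask for nickel and zinc only, since PAR responds to both and stray zinc can leave a nickel glyoxalase loaded but inactive.

First remove free nickel with spin desalting columns into Chelex-treated HEPES/NaCl. For each 100 µL well, use about 5 to 10 µM protein, 4 M guanidine hydrochloride and 100 µM fresh PAR at pH 7.5. Read at 500 nm until the signal plateaus, because nickel can be slow to transfer. Run 0 to 15 µM nickel standards in the same mixture, and keep EDTA and DTT out. For a 15 kDa subunit, triplicates cost roughly 25 to 45 µg. Put a protein-free reconstitution through a column too, to reveal nickel carryover.

Measure protein concentration and activity on that same desalted sample, then report activity both per protein and per nickel. Compare loading with wild type, since full activity needn't mean one nickel per subunit. Also assay each variant with and without added NiCl2: a rise suggests underloading or weak binding, which could otherwise pass for a catalytic defect.

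ICP-OES on all twelve is worth paying for if zinc turns up or the methods disagree, but check their minimum volume first. I'd skip native MS here, as exchange into ammonium acetate can lose weakly bound metal.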